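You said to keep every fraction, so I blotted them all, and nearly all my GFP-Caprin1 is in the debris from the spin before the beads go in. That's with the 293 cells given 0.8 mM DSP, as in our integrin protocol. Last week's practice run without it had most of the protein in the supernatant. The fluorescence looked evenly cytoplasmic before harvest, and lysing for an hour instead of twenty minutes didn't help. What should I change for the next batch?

Lower the DSP first, to around 10 µM. Caprin1 sits in large RNA-protein assemblies, so a dose that suits integrins can readily link it into material that pellets. Longer lysis won't break those covalent bonds. Such baits may need about 100-fold less DSP, so a few twofold dilutions can miss the window, and you'll need to titrate to find Caprin1's own limit.

For the next batch, I'd make these changes:

- Compare 0, 0.5, 1, 5, 10, 25, 50 and 100 µM DSP for 30 minutes at room temperature, keeping cell density and volume constant, then quench with 50 mM Tris pH 7.5 for 15 minutes.
- Lyse in RIPA and sonicate briefly before spinning. Keep reducing agents out until elution, because they cleave DSP.
- Treat half of each lysate with Benzonase and 2 mM magnesium, without EDTA, before clearing. If that rescues the bait, nucleic acid is helping hold it in the pellet, but skip this in the real IP if you want RNA-dependent partners.
- Check the fluorescence after crosslinking too, since handling can induce stress granules. If puncta appear, shorten the time in PBS and reduce expression.

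Blot equal proportions of supernatant and pellet under reducing conditions. Choose the highest dose that leaves Caprin1 about as soluble as without DSP. Solubility doesn't prove crosslinking, so look for larger species on a non-reducing gel and improved partner recovery over the native IP. G3BP1 is a useful check on the pulldown, although it binds without crosslinking.

If no dose helps, use the native conditions from your practice run, or TurboID for transient partners.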